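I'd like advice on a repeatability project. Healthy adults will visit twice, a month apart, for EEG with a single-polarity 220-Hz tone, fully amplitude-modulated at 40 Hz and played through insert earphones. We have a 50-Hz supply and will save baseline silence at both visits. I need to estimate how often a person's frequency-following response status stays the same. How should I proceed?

Settle the definition of a responder first. A healthy adult occasionally passes at this tone's upper sideband but not its carrier, so carrier-only scoring could record a lost response where one is still detectable. The evidence is slim, so log each frequency's result to see how much it matters in your sample.

Prespecify 180, 220 and 260 Hz, none of which is a multiple of 50. The pattern is not established for the lower sideband, though it is part of the sound. Keep the 40-Hz envelope apart.

For each visit, average trials in time and take the spectrum. Subtract resting power, test each bin against the mean of the others by permutation, and seek significant peaks within ±2 Hz of the targets. Run that whole rule on separate, matched silence, making it stricter if false positives exceed your intended rate. Add a clamped-tube recording and disqualify peaks that remain, because leakage has sidebands too.

Review noise and trial count before marking any visit "not detected." Then calculate agreement, treating a checked carrier or sideband pass as a response.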